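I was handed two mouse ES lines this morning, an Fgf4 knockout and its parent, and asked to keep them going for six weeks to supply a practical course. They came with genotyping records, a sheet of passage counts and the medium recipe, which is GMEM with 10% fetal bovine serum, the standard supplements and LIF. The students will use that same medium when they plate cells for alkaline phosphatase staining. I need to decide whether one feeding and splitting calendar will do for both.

Six weeks with an Fgf4 knockout makes me check the medium first. These cells can slow severely when kept for a long time in serum-free 2i+LIF, despite MEK being blocked already. That is an informal observation from a single laboratory, but in that medium I would act on it by adding 10% fetal bovine serum and withdrawing it at least a day before experiments.

My recipe is conventional serum+LIF, and the cells will stay in it through the last class. They will never meet the prolonged serum-free conditions in which the problem arises. I have no reason to budget for poor yields, and the staining gives me no reason to withdraw serum.

I will put both lines on the ordinary calendar, feeding daily and passaging every two or three days. As with any line, I will divide cells harvested by cells seeded to get the fold expansion and avoid diluting by more than that factor. I will freeze a few spare vials this week and order more of the same medium.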